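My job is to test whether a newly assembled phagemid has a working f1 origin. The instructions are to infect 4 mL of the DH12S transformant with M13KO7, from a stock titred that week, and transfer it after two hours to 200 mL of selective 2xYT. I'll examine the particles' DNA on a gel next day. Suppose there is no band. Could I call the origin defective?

Dead helper is the first explanation anyone would offer, but the fresh titre covers that.

The weaker point is that I'd be reading a negative from a population grown almost entirely after its treatment. If an induced activity doesn't persist through many divisions, its absence at the end says little about the starting cells' ability. Here that means a fiftyfold dilution could blank the lane by itself, and I might rebuild a perfectly good origin.

In DH12S, yield with M13KO7 can be tied to the number of cells initially infected, and dilution can take it below detection even at ten phage per cell. Production may fade in the daughters, but that's conjecture, and other labs don't all agree on the effect.

So I'll infect at OD600 0.6 rather than earlier, use four phage per cell, and leave the volume alone. I'll run a known working phagemid too, both undiluted and diluted, to check the effect in our hands. I'll suspect the origin only if my undiluted culture is blank while the undiluted control gives a strong band.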